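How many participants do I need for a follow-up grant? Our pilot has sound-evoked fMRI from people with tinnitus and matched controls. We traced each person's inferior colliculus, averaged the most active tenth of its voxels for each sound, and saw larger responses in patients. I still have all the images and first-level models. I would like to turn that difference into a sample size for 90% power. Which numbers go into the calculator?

**Best answer:** Re-estimate the difference with a common atlas outline before powering anything on it. An increase found with hand tracings and each sound's best voxels can vanish with a template and fixed voxels. The outline appears to matter most, and it can shift patients more than controls.

Declare a primary analysis, then cross two masks (atlas, and traced blind to group) with two top-10% rules (each sound's t-statistic, and one all-sounds-versus-baseline F-test). Add whole-mask averages as a guard against selection bias. For each version, compute 100 × mean condition coefficient / mean baseline in the same voxels, then the group difference and confidence interval, keeping participants and model unchanged. Also compare each person's traced-minus-atlas amplitude between groups.

For 90% power at two-sided 0.05, you need roughly 21 × (SD / difference)² people per group, so halving the difference quadruples recruitment. Calculate this for every version. If they disagree, call the effect method-dependent and budget for the smallest difference worth detecting. Evidence for this sensitivity is thin and supplies no correction factor, so use your own images.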